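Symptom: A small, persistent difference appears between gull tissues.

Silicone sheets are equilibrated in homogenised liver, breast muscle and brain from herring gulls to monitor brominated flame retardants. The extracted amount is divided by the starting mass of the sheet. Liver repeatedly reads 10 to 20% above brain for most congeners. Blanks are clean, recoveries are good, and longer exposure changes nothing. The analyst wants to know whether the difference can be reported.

Possible cause: The extracts include flame retardants dissolved in lipid that soaked into the silicone. One organ can deliver twice as much lipid as another, or more, which could produce a gap this small. Clean blanks and good recoveries cannot reveal this.

Remedy: Weigh every sheet on a microbalance before exposure, and again after wiping, a quick water rinse and drying. If the sheets have already been extracted, expose new ones. Work out f = (final mass − m) / m, with m as the starting mass. Divide that sheet's blank-corrected concentration by (1 + Kf). K is the congener's lipid/silicone partition coefficient, for which 23 is a crude substitute.

Do not estimate f from tissue fat content, which can put organs in the wrong order. A batch average also fails, because it leaves every ratio unchanged.

Verification: Report the difference if it survives correction within individual birds and exceeds replicate scatter. The sparse mammalian evidence may not carry over to gulls, so rely on your own gains, and reweigh blank sheets to gauge balance noise.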